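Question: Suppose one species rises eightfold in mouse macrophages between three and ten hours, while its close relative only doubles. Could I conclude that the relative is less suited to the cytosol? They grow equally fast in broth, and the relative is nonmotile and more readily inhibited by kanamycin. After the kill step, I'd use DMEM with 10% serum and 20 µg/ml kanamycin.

Best answer: Your species differ in their tolerance of something the assay itself supplies. Whenever such an ingredient has hours to reach supposedly protected organisms, the outcome may rank that tolerance instead of the trait you care about.

Macrophages probably drink enough kanamycin to matter, since even a dose nearly harmless in medium can lower counts within them. Your relative would suffer more, so its entire apparent disadvantage could be artificial.

To support your conclusion, the gap must persist without maintenance drug. Kill for two hours at a dose sufficient for both species, wash three times, plate baseline lysates, and incubate in antibiotic-free medium. Plate supernatants along the way and just before final lysis, checking that they contain few bacteria compared with the cells. Believe the difference only if it holds under those conditions.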